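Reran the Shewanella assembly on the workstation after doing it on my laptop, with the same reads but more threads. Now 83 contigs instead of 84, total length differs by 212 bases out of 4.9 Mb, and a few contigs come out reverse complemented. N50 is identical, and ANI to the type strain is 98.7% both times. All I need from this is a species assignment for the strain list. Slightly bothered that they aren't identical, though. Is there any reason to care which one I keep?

No, keep either one. Both give the same species assignment, and 98.7% ANI to the type strain is comfortably above the usual boundary of 95 to 96%.

Some assemblers give slightly different results with different thread counts, because the order in which work finishes affects how ties in the assembly graph are broken. A different software version on the two machines can do the same. One contig and 212 bases, about 0.004% of the genome, is what you might expect from a small repeat or marginal contig being handled differently. The reverse complements mean nothing biologically, since the assembler picks the strand arbitrarily, and ANI tools compare both strands.

I'd keep the workstation version if that's where you'll run future assemblies, unless you've already used the laptop contig names or coordinates somewhere. Save the assembler version and command alongside it, including the thread count, and delete or archive the other so they don't get mixed up. Then put the species on your strain list with the ANI value and the type strain's genome accession, which makes the assignment easy to revisit if the taxonomy changes.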